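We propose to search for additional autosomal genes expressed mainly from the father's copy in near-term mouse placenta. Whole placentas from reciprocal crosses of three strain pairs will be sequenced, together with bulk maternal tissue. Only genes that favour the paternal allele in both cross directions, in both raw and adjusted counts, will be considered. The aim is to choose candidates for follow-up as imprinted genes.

New calls in this tissue need to be held as unresolved when they are maternal. Some genes expressed by maternal cells near invasive trophoblast retain that bias after bulk correction, probably through contamination. Our candidates must favour the father. RNA from the dam can dilute a paternal bias but cannot create one, and requiring it in raw counts also rules out overcorrection as its source. Standard calling is therefore appropriate.

For each gene, we will subtract a strain's allele fraction when inherited from the father from its fraction when inherited from the mother, so that paternal expression scores below zero. The usual adjustment then removes c × r, where c is contamination estimated from genes expected to express both alleles equally and r is the genotype-matched maternal-to-fetal expression ratio.

We will retain scores of −0.4 or lower with Bonferroni-adjusted P < 0.01 in at least two strain pairs, excluding genes with r above 3. Those genes will go directly to routine validation by allele-specific pyrosequencing in independent placentas.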